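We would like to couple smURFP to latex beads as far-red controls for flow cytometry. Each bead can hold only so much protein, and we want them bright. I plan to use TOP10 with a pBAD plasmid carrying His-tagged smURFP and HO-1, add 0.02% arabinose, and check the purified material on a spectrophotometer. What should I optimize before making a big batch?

Optimize the share of protein that contains biliverdin, since empty chains take up bead surface and give no light. With your induction, that share can be as low as about a fifth despite HO-1. With 0.002% arabinose, it can reach something like nine-tenths. The supporting data are sparse, so make a small preparation each way and compare A642/A280 as your loading readout. Measure yield too, because you should expect to get less.

To fill almost all remaining sites, mix the weakly induced protein at 40 µM with 400 µM biliverdin in PBS with 10% fetal bovine serum. Shake for 24 hours at 37 °C, then repurify on nickel before coupling.

Why would more inducer give worse loading? The cause has not been settled. Cells may make protein faster than they can supply biliverdin, or strong induction may produce protein that attaches it badly, perhaps because the attachment cysteine oxidizes. Less inducer helps in either case, so make your big batch at 0.002% if the pilot shows a higher ratio and enough material to coat the beads.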